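Cells bring their recent past into an assay. Purified adult rat insulin-producing cells, for example, divide when given glucocorticoid hormones early in serum-free culture. Within a week they can stop responding, for unknown reasons, although they remain alive. A sound test can thus return a verdict on the preparation.

**Exercise**

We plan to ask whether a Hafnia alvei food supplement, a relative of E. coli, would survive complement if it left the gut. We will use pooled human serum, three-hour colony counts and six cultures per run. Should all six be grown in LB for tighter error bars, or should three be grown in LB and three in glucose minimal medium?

**Solution**

Replicating one history cannot reveal its influence. Here the growth medium replaces days in culture, and serum replaces the hormone. Six LB cultures might agree closely on a false assurance of safety. Dosing earlier rescues the rat assay, but here the medium itself needs varying.

Probiotic E. coli that serum kills after LB can multiply in it after minimal medium, and limited mouse evidence suggests that gut cells behave like minimal-medium cells. The mechanism is unknown, and for Hafnia this is only a suspicion.

Split the cultures to settle it. Use M9 with 0.4% glucose, wash starters before diluting 1:100, and match growth phase. Judge on the highest survival, and confirm with uncultured fecal cells from colonized mice if feasible.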